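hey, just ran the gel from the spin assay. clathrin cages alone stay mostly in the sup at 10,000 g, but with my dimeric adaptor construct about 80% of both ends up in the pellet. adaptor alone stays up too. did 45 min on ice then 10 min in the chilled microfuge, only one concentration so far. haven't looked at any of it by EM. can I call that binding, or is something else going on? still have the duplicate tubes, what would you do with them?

Yes, that's good evidence of binding, but probably with crosslinking on top. Simply decorating cages shouldn't make them pellet at 10,000 g, whereas a dimeric adaptor can bridge them into large clumps. That means the 80% isn't a measure of affinity or stoichiometry. Nonspecific coaggregation is the other possibility, especially if the adaptor stock shifted the pH or salt.

If the duplicates are unspun, flick them gently and put a few microlitres of the mixture and the cage control on negative-stain grids. If already spun, gently resuspend first. Clusters of intact cages support bridging, while amorphous material suggests aggregation or cage damage.

Split the remaining mixture, giving one part buffer and the other a large excess of monomeric binding fragment or clathrin-box peptide (0.5 to 1 mM), if you have one that fits. Respin after 30 minutes. Release into the supernatant supports specific bridging, though no release is inconclusive. Avoid high salt or Tris for this, as they can dismantle the cages. If there's enough, warm and spin a third portion at room temperature, since some multivalent complexes clump only in the cold, though yours may not.

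Next time, titrate about 0.1 to 10 adaptors per heavy chain, with a buffer-matched control and ideally a binding-site mutant. Pelleting that falls at high excess also points to bridging. For an affinity or separate decorated cages, use a monomeric construct, clear at 10,000 g, then pellet at about 100,000 g for 30 minutes.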